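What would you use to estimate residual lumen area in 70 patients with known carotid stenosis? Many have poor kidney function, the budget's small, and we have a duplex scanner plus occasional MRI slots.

I'd trace the lumen directly on transverse duplex images in all 70, and use the MRI slots for a non-contrast check in a subset.

1. Find the tightest point longitudinally with a linear probe of about 5 to 12 MHz, then turn perpendicular to the vessel and save a slow cine sweep.
2. Outline the lumen using B-flow or equivalent if you have it, otherwise power or colour Doppler. Set the gain just below where colour spills over the wall, since blooming inflates small lumens.
3. Average three tracings at the same cardiac phase, and have a second reader repeat about 20 patients blind.
4. Record PSV, EDV, the ICA/CCA ratio and total lesion length as a cross-check, since longer lesions can run faster at the same area. For native ICA stenoses of at least 50% and about 7 mm or longer, area in mm² is roughly 0.31 × length in mm/(PSV in m/s − 2.02). Skip this with PSV near or below 2.02, heavy calcification, near-occlusion or contralateral stenosis of 50% or more. It may not hold everywhere and is unvalidated with duplex lengths, so check it against your MRI subset.
5. Compare 15 to 20 patients across the severity range with 3D time-of-flight MRA source images, ideally with black-blood imaging, using a Bland-Altman plot. Time-of-flight tends to exaggerate tight stenoses, and both methods struggle below about 2 mm diameter.

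Where calcium hides the lumen, try a posterolateral window, then prioritise that patient for MRI. If the jet is still accessible, you can roughly estimate area as distal ICA area multiplied by the ratio of distal to stenotic time-averaged velocity.

For poorly defined edges, microbubble contrast helps and isn't nephrotoxic. Check for existing CTAs too, since recent ones give you a free comparison.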